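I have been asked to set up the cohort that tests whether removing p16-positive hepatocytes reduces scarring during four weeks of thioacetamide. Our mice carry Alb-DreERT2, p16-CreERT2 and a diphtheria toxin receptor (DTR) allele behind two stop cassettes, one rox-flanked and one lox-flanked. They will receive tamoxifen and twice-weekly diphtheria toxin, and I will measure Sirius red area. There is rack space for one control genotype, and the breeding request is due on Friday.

What does each driver do alone? Alb-DreERT2 removes its stop across the hepatocyte population, leaving all those cells protected by one cassette. If that leaks slightly, weeks of toxin could scar the liver and mask a benefit. Controls lacking Alb-DreERT2 would escape this damage.

I will therefore request Alb-DreERT2; DTR littermates without p16-CreERT2 and give them identical tamoxifen, toxin and thioacetamide. I must report that the p16 knock-in is unmatched. Evidence for leak is thin, so I will first check this genotype without thioacetamide, after tamoxifen, with and without toxin.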